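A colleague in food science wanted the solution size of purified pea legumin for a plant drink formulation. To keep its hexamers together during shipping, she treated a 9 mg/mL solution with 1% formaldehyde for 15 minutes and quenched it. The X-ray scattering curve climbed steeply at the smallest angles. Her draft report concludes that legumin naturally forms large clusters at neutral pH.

The report cannot yet call those clusters natural, because the preparation could have made them. Although 1% formaldehyde is routine for cells, it can clump isolated proteins in 10 minutes and push their apparent size upward.

She should first measure untreated legumin, which will reveal any clusters already present. If shipping really requires stabilization, freshly dissolved BS³ is a better cross-linker, since 1-10 mM usually preserves the scattering profile for as long as an hour. A sensible start is 1 mM for 30 minutes in amine-free buffer at pH 7.4, stopped with 20-50 mM Tris, pH 8. The fallback is 0.1% formaldehyde for no more than 20 minutes, stopped with 500 mM Tris, pH 8.

She should then confirm linkage on a denaturing gel, without heating formaldehyde samples, and superimpose the buffer-subtracted curves. Any treatment that adds intensity below q ≈ 0.5 nm⁻¹ fails. Few proteins underpin these doses, so her own control must decide whether they suit legumin.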